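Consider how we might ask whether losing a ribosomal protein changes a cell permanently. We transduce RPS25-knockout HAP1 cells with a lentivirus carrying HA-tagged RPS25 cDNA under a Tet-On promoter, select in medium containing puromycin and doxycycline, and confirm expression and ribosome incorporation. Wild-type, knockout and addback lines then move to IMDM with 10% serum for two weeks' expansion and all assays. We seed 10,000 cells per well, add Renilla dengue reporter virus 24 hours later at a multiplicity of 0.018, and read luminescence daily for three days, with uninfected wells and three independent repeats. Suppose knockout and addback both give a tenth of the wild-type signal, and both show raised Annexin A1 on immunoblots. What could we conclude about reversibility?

A Tet-On promoter needs a continuing supply of doxycycline, and our expansion and assay medium contains none. Over two weeks, roughly fifteen or more doublings will dilute away the tagged protein made during selection, leaving only leaky expression. We might wonder whether the tag or cDNA construct prevents full rescue, but its incorporation into ribosomes is reassuring, and even a perfect replacement cannot work once switched off. Our addback has probably become a knockout again, which would explain both the low dengue signal and the raised Annexin A1. We can therefore conclude nothing about reversibility. We should repeat with doxycycline throughout in all three lines, confirming near-normal RPS25 levels when we assay.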